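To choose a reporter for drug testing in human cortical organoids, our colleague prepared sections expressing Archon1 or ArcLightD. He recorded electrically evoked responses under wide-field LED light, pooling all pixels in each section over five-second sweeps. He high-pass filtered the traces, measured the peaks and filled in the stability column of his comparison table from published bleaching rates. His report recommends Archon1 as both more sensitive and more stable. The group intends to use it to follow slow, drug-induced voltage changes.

The stability column needs replacing with measurements. Archon1's bleaching rates describe isolated cell signals under powerful red lasers, whereas he pooled weakly excited indicator with everything else that glows. In that setting the order can reverse, leaving Archon1 dimmer and fading perhaps twice as fast as ArcLightD. His filter would have hidden this. Support for the reversal is sparse and comes from brain slices, so organoids need their own test.

For each reporter, he should collect five-second sweeps without stimulation at the working LED settings. Using raw data, he should list resting intensity, F_start − F_end, and that difference as a percentage of F_start. Nonexpressing sections imaged with both filter sets will help establish whether background fading contributes.

For the drug assay, he should calculate (stimulated trace − unstimulated trace) / resting intensity and confirm that this levels a fresh unstimulated sweep. Slow effects within the leftover error cannot be trusted. Archon1 may still win on sensitivity, but a larger peak says nothing about baseline stability.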